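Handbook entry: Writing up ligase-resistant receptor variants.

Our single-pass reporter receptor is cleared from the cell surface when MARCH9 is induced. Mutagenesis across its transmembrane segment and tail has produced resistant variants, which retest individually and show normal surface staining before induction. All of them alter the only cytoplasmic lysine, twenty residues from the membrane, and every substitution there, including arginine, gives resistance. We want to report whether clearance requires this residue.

1. Locate the hits. Transmembrane substitutions can disrupt a helix whose native side chains are dispensable, so claiming a requirement there takes a whole-segment replacement. These variants leave the helix untouched, and that test is unnecessary.

2. Read the pattern as usual. Resistance follows loss of the sole tail lysine whatever replaces it, as expected for a ubiquitin acceptor.

3. Report that clearance requires the lysine. Describe it as the likely acceptor, because surface staining does not measure ubiquitin attachment.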